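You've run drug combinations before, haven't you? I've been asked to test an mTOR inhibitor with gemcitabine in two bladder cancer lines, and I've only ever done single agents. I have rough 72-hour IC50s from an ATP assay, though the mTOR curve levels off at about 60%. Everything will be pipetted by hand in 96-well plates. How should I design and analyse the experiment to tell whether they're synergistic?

I haven't run any myself, but I'd use a dose matrix scored by Bliss independence. Your mTOR plateau is typical of rapalogues and makes Chou-Talalay combination indices unreliable.

1. Fill the inner 60 wells with a 6 by 8 matrix, including zero doses, plus 12 wells for extra vehicle controls and blanks. Put PBS around the edge.
2. Use seven twofold or threefold gemcitabine dilutions centred on each line's IC50, and five mTOR inhibitor doses from barely active to just on the plateau.
3. Seed about 2,000 cells in 50 µL. Next day, add 25 µL of each drug at four times its final concentration by multichannel, keeping DMSO constant.
4. Read ATP at 72 hours, with controls still subconfluent. Run duplicate plates in three independent experiments.
5. Multiply the single-agent surviving fractions to get the Bliss expectation: 0.6 and 0.5 predict 0.3, so lower survival suggests synergy.
6. Map the scores in SynergyFinder. Look for a reproducible excess above roughly ten percentage points across neighbouring doses, and also report whether the combination beats the better single agent.

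If you see antagonism, try gemcitabine 24 hours first, since mTOR inhibition can keep cells out of S phase, where gemcitabine acts. Confirm your best combinations by cell counts or colony formation, because mTOR inhibition also lowers ATP per cell.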